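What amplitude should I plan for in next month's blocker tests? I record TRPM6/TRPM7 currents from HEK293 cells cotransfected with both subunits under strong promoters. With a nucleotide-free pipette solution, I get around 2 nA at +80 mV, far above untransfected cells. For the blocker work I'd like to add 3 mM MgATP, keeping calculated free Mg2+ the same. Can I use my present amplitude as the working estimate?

Keep about 2 nA as your working estimate, and hold free Mg2+ constant as you intend. A substantial allowance for MgATP is needed with endogenous currents, where TRPM6 protects only partly and 3 mM removes about half the current in mouse trophoblast stem cells. You are overexpressing both subunits, and those heteromers are reported to be insensitive to MgATP, so the native curve does not apply. The reason for the difference is unresolved. Go ahead with your recipe, and confirm the amplitude in your first vehicle controls as you normally would.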